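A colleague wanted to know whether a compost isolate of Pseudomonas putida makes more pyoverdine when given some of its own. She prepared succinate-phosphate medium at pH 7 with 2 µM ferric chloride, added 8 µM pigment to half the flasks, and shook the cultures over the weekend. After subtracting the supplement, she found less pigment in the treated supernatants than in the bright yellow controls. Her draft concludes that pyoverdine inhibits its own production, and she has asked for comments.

The yellow controls undermine that conclusion. They suggest that ferric chloride left the cells iron-limited and already strongly induced. Pyoverdine makes that iron accessible, so output can drop even while the pigment stimulates synthesis. Against a repressed control, the same treated output could represent an increase.

The essential revision is to repeat the experiment with 2 µM fresh ferrous sulfate beside the ferric series. This salt can hold production near zero for two days in shaken medium, and no synthetic chelator is required.

She should dispense 0, 1 and 8 µM pyoverdine before any iron, so binding can precede precipitation. Each 50 mL culture then gets 100 µL of newly made, filtered 1 mM FeSO₄ and a light inoculum. Two days later, she should divide supernatant A400 (1 cm path) by 0.019 and subtract the dose to obtain net micromolar synthesis.

The salt difference is not established across isolates. Her ferrous controls must grow and remain nearly pigment-free, or she will need to find the lowest iron level that achieves this.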